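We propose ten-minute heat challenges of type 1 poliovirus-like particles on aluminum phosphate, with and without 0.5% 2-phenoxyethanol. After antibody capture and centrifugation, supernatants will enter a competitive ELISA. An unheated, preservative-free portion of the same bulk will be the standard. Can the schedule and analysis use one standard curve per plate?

Comments. A soluble additive reaches the plate here without appearing in the standard. That causes bias if it disturbs detection. Thimerosal can do so, probably through coating antigen or antibody, lowering maximum signal and changing slope, and therefore needs its own matched reference. Your preservative, however, is 2-phenoxyethanol, which causes no comparable distortion in this system at up to 1%. One standard will serve.

1. Schedule both formulations in the same run.
2. Include the unheated standard on each plate, diluted like the samples.
3. Use its plateaus and slope for both formulations.
4. Report percent remaining as 100 times the standard's midpoint concentration divided by the sample's.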